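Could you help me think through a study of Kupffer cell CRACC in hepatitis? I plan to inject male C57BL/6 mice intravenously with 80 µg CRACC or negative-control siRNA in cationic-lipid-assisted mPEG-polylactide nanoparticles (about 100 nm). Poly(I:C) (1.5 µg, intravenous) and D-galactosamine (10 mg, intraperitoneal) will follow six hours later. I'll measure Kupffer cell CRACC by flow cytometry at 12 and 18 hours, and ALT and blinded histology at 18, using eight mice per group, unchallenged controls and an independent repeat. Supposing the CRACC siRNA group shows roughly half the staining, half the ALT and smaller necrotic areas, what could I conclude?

Flow cytometry reports antibody bound to whichever cells fall within the gate. Inflamed liver recruits monocytes and loses some resident macrophages, and inflammation itself can induce CRACC. A protective treatment could therefore lower staining without silencing anything. This matters most at 18 hours, so a comparable reduction at 12 hours in live, F4/80-high, TIM-4-positive cells would be more persuasive.

Delivery is another consideration. Kupffer cells line the sinusoids and efficiently capture 100 nm particles, even PEGylated ones, and poor delivery would tend to give no effect. Hepatocytes and endothelium may take up particles but have little CRACC to silence. NK cells do express it, but take up such particles poorly, so they are unlikely to be the main target. Staining them in the same preparation would check this.

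If CRACC were irrelevant, both groups should have similar ALT and necrosis, since both receive the same carrier and RNA load. The exception would be a sequence-specific off-target or innate immune effect. That would have to halve injury while also lowering the intended protein, which is possible but less likely than ordinary knockdown. A second sequence would largely exclude it.

The result would support the conclusion that the siRNA lowers Kupffer cell CRACC and lessens poly(I:C)/D-galactosamine injury, with Kupffer cell CRACC most likely contributing to the damage. It would not show that these cells are the only site of action, that CRACC accounts for exactly half the injury, or that silencing can treat established hepatitis.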